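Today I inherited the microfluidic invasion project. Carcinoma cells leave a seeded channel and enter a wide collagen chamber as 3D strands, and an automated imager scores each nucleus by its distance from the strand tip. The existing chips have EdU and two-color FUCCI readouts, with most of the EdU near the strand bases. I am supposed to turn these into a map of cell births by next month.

I need to know where cells are at mitosis, and EdU only tells me where they were in S. Nothing in this chamber stops them from passing one another. If they creep forward during G2, my map could be backward, with births most frequent at the tips. FUCCI gives rearward S cells and forward G2 cells the same color, so it won't warn me.

My priority is therefore a separate G2 class, defined by cytoplasmic cyclin B1 and no phospho-histone H3. I'll convert distances to cell ranks and calculate G2/S at each. With no movement and equal phase lengths, it should stay level. If it climbs tipward, I'll suspect drift.

I can also date the G2 cells by fixing chips straight after 15 to 120 minutes of EdU. With drift, recent, labeled arrivals should follow the S distribution, while unlabeled ones gather ahead.

I'll base the map on raw phospho-histone H3 fractions. Since labs disagree about this effect, I'll check it against divisions per cell-hour in live chips, which will also expose unusually slow mitoses.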